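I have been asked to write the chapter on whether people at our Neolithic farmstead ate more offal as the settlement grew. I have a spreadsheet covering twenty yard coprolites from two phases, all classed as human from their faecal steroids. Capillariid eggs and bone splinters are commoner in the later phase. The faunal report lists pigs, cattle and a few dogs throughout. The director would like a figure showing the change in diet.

The natural first move is to plot the share of egg-positive specimens by phase. But that assumes people produced them all, and a dog scavenging liver and bones would leave the same remains. Human-looking steroids can accompany abundant dog DNA, so my trend might only reflect more dog droppings in the later yard.

Before drawing anything, I need shotgun data from all twenty, at about 2–4 million reads from 0.25 g of interior each. The bony ones go first, but the plain ones form my denominator and need checking too. I will count deduplicated dog and human reads, calculate dog/(dog + human), and confirm that the fragments are short with C-to-T damage at their ends. Since no threshold is established, blanks, yard sediment and coprolites of secure origin will be my comparisons.

Only specimens that are human by both tests enter the figure. I will list dog-dominated ones separately as conflicting and possibly canine, noting dog meat as an alternative, and leave DNA failures unconfirmed. Even in confirmed specimens, capillariid eggs could reflect a meal without any infection.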